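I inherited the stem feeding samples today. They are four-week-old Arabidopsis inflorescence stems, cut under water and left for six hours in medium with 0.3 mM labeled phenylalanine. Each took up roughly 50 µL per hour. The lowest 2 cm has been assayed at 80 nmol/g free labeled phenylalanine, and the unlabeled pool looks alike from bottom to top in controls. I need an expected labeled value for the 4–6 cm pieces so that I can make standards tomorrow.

I should scale down from the base first: 80 divided by 20 puts my working estimate at 4 nmol/g, and it could well be nearer 3. The bottom segment sees the solution first and is busy making lignin, so it probably strips most of the phenylalanine from the passing sap. The flat profile in the controls describes only what the plant makes for itself.

What about the uptake figure? Multiplying 50 µL/h by six hours and 0.3 nmol/µL gives 90 nmol per stem. If I subtracted a guess at ordinary consumption and spread the rest over the tissue, I could easily predict hundreds of nmol/g. But feeding seems to make lignification run faster, and label I cannot account for need not be free phenylalanine. Those 90 nmol are merely a ceiling.

I'll make labeled standards from 0.2 to 100 nmol/g and cover tens of nmol/g for the unlabeled form. The ratio has little replication behind it, and basal capture is an inference, so I'll run one bottom-to-top series before committing the remaining extracts.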